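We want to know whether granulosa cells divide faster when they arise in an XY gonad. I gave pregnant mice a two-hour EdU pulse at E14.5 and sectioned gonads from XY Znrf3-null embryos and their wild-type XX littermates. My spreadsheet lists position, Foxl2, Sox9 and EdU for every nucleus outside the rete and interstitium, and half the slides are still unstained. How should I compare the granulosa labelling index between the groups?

In these XY gonads, Foxl2-positive, Sox9-negative nuclei include an expanded population of feminised supporting-like cells, which appears to spread beyond the rete. Your index therefore averages over cell types, and a different mixture could masquerade as a different division rate.

Stain the remaining slides for EdU, Foxl2, Sox9 and Pax8, adding Nr5a1 if channels allow. Verify Pax8 in mesonephric tubules, but call anything above negative-control background positive, since Foxl2-rich supporting-like cells carry very little.

For each embryo, calculate 100 × EdU-positive candidates / all candidates, where candidates have Foxl2 but neither Sox9 nor Pax8. Repeat for Foxl2/Pax8 cells and for your original pool, keeping poles, centre and mesonephric border separate. Compare genotypes with embryos as replicates. A difference confined to the original pool would point towards composition.

Even a surviving difference is provisional. This staining has not been validated, and no known marker excludes every faint supporting-like cell or precursor. Confirm it by single-cell RNA sequencing of individual gonads with stage- and strain-matched XX and XY controls, comparing cell-cycle state within the granulosa cluster.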